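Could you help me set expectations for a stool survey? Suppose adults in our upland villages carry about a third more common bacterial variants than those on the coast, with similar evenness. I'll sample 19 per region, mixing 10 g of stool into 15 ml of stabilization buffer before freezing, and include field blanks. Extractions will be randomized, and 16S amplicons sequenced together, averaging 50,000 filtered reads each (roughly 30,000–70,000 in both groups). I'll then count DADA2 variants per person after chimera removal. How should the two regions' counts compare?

The upland counts should come out higher, by roughly a third if common variants make up most of what you detect. For illustration, a coastal mean of 180 variants per person would correspond to about 240 in the uplands, with some overlap between individuals.

What could undo that is sequencing depth, since an observed variant count partly depends on how many reads a sample received. To erase or fake your difference, though, depth would have to be too low to find the common variants, or differ systematically between regions. Neither applies here. Even at 30,000 reads, a variant at 0.1% abundance yields about 30 reads, and one at 0.03% about nine, which DADA2 will usually recover. Going to 70,000 adds some rare variants and therefore some scatter, but both groups span the same range. Similar evenness also means that neither region has a few dominant organisms taking a much larger share of the reads. You can rarefy to a common depth for the reported comparison, and it should barely alter the contrast.

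With 19 people per region and a between-person standard deviation of perhaps 50 variants, a gap of 60 would have a standard error of roughly 16, so you would have a good chance of detecting it. The expectation holds: upland adults should show about a third more variants, reflecting a real difference in their gut communities.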